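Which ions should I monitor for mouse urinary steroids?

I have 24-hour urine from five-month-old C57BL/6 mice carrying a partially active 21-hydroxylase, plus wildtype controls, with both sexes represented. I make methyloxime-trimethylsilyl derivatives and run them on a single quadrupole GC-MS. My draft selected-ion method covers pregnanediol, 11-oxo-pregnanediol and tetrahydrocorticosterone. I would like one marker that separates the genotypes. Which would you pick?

Run full scans first and look for tetrahydroprogesterone bearing three more hydroxyl groups, because that is the compound known to distinguish mutants of either sex. One hydroxyl appears to be at position 16, and the others are probably at 6 and 11.

Progesterone is the right precursor to think about, since adult mouse adrenals have no CYP17A1. However, your first two candidates come from human analogy and underestimate how much mice hydroxylate. They have not been shown to fail, but monitoring only their ions can hide the informative peak. Tetrahydrocorticosterone drops in mutant females, while in males it is undetectable regardless of genotype.

The target, C21H34O5, has one ketone and four hydroxyls, so its derivative should weigh 366 + 29 + 4 × 72 = 683. Extract that ion and the predicted fragments at 652 and 562, comparing genotypes within each sex. Tetrahydrocortisol shares the formula, so inspect the complete spectrum and retention index before choosing quantifier and qualifier ions.

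Without a standard, call the identity tentative and the amounts semiquantitative. Diagnostic accuracy is unknown, so validate sex-specific cutoffs in other genotyped mice and against plasma progesterone.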